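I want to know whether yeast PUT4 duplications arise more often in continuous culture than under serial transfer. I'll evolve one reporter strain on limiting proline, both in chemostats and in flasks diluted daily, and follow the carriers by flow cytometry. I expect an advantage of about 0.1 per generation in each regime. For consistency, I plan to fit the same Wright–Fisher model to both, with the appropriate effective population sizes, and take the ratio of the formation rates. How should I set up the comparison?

Change the model for the chemostat arm, or you risk manufacturing a difference. On simulated chemostat sweeps this fast, Wright–Fisher gets s right but returns three to five times the true rate, even with the correct effective population size. The rate perhaps absorbs timing errors from ignoring overlapping generations and nutrient-dependent growth. Real sweeps show a similar gap between models while fitting both well early on.

1. Represent the ancestor, duplication carriers and other beneficial mutants, each growing at gᵢ = rᵢS/(S + k), with maximum rate rᵢ and half-saturation constant k.
2. Let densities follow dxᵢ/dt = xᵢ(gᵢ − D) and proline follow dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, using your dilution rate D, feed S₀ and yield Y.
3. Simulate Poisson divisions, washouts and mutations in short steps, and fit by neural posterior estimation.
4. For the flasks, simulate about five transfer series with known parameters. Keep Wright–Fisher if it recovers them, and otherwise fit the transfer simulator.

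Then calculate your ratio from the two posteriors, with the chemostat model supplying the continuous-culture rate.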